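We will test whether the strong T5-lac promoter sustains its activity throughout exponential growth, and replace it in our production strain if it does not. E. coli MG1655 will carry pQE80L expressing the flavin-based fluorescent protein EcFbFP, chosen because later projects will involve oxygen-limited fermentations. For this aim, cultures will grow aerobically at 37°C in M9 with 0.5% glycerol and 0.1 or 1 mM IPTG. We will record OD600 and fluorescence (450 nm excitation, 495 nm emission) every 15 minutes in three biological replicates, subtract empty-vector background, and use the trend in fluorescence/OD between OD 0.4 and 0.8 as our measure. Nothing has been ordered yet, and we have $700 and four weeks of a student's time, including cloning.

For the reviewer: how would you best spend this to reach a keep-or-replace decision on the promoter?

EcFbFP fluoresces only when it holds a flavin mononucleotide supplied by the cell. With a strong promoter on a multicopy plasmid, in minimal medium, protein synthesis could outrun that supply. Fluorescence per OD would then flatten or fall while the promoter remained fully active, and the applicants would replace a good promoter. I cannot say that flavin will become limiting, but these conditions make it a credible risk.

The controls would not settle the matter. Empty-vector subtraction removes ordinary flavin fluorescence, but those cells have no abundant protein drawing on their flavin pool. A decline confined to 1 mM IPTG could reflect either cofactor shortage or a real loss of expression under burden. Other explanations are less troubling, since IPTG is not consumed, glycerol causes little catabolite repression, and 0.5% should last well beyond OD 0.8.

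The reason for accepting this ambiguity is oxygen limitation in later projects, yet this aim is aerobic and nothing has been ordered. A fast-maturing GFP makes its own chromophore and should cost about the same to clone.

The proposed measure could also hide a real failure. A stable reporter records accumulated protein, and OD 0.4 to 0.8 spans just one doubling. Starting from steady state, even a complete shutdown would only halve fluorescence per OD, and a ratio still rising after induction could conceal a weakening promoter. The rate of new fluorescence per unit OD is much closer to what the applicants want to know.

I would spend the money on superfolder GFP in pQE80L, allowing roughly $450 for the insert, cloning and sequencing, and the remainder for consumables and a second attempt. Two weeks should cover construction, leaving one for the three replicates at both IPTG levels and one in reserve. Induce early, follow the whole exponential phase within the instrument's linear range, and calculate the fluorescence gained per unit time divided by OD. Keep the promoter if that rate holds after the induction lag, which I think is the likelier outcome. Replace it if the rate falls reproducibly by a margin agreed beforehand, such as a third, while growth remains exponential.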